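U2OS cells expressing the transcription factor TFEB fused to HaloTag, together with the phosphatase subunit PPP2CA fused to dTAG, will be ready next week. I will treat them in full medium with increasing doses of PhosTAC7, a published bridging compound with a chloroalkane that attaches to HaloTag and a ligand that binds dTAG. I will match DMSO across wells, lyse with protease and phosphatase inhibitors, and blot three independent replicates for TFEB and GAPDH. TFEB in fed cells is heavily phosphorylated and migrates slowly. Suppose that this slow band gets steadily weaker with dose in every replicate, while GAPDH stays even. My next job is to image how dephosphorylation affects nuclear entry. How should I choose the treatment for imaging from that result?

The tempting choice is the dose that leaves the weakest slow band, but what would that weakening establish? Dephosphorylation moves TFEB down the gel without removing it, so signal lost from the slow band should reappear lower down. The result as described says nothing about a faster band gaining signal.

Could loading or handling explain the loss? Even GAPDH argues against unequal loading, matched DMSO removes a solvent trend, and the inhibitors limit reactions after lysis. Three concordant replicates make a transfer accident unlikely. What about excess compound saturating each tag separately and breaking the bridge? That would bring the slow band back at high doses, which is not happening in this range.

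Could there simply be less TFEB? Reading one band as phosphorylation requires the total to stay constant. Here a compound attaches covalently to HaloTag, and greasy attachments can destabilise HaloTag fusions. Changing TFEB phosphorylation can also change its turnover, and abundant, stable GAPDH would register neither effect. If 100 units of slow TFEB fall to 30, there might be 70 new units of fast TFEB or none, and the slow band would look identical. That matters for imaging, because losing cytoplasmic protein can raise the nuclear to cytoplasmic ratio without any extra entry.

How can I separate these? Treating part of each lysate with lambda phosphatase, after removing the inhibitors, collapses the phosphorylated forms into one band. Its intensity gives the total amount of fusion protein, and its position shows where dephosphorylated TFEB runs. Comparing the untreated portion then reveals whether signal has moved or vanished.

I would not select a treatment from the fading band alone. I am sure it is ambiguous, although protein loss remains only a risk. Run that paired blot, then image at the lowest dose that clearly shifts TFEB into faster forms while preserving the total, using the same treatment time. If no dose does both, the images cannot be attributed to dephosphorylation alone.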